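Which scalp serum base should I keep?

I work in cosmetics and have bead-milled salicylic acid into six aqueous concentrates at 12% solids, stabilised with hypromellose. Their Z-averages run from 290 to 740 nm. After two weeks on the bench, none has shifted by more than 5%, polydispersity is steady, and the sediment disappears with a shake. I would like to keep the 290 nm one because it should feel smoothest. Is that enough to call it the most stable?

Best answer: Put them under a microscope before ranking them. Your finest concentrate could be full of needles and still give those readings. Light scattering describes the prevailing nanoparticles in a diluted aliquot, and sparse large crystals can settle or miss the pipette. Shaking only tests for caking.

Salicylic acid dissolves appreciably in water, and its smallest particles dissolve most readily, feeding larger crystals. That makes your favourite a prime suspect, particularly in a warm bathroom.

1. Make fresh batches, redisperse them and view them undiluted at 200× and 500×. Photograph the same number of fields for each, and keep the slides wet, because drying creates crystals.
2. Score needles longer than 2 µm as present or absent. Log positive batches as initial failures and leave them out of the storage analysis.
3. Seal the others and hold portions at room temperature and 40 °C for ten days.
4. Look again. Measure size too, diluting with vehicle saturated with salicylic acid and filtered at 0.1 µm.
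5. Discard any candidate with needles, however good its Z-average.
6. Choose among the survivors, then confirm with independent preparations and in the finished serum.

If nothing survives, mill more gently and add more steric polymer. Hypromellose near 3% is a reasonable starting point, but a thicker batch is not necessarily a safer one.

Should you accumulate enough passes and failures, fit ln[p/(1−p)] = a + bd for each condition, with p the needle probability and d the starting diameter. A negative b means finer is riskier. Report the midpoint, −a/b, with its uncertainty.

The evidence for this screen is narrow, so let your own slides decide, and do not treat ten clean days as a shelf life. For now, you can report that mean size changed little and crystal growth was not assessed.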